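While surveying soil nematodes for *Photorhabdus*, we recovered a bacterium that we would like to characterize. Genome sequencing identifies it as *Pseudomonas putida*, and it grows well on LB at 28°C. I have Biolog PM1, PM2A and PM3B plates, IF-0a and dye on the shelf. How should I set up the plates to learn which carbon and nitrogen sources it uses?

Follow Biolog's standard protocol with your IF-0a. Switching to ammonium-free M9, with Casamino Acids for carbon plates and mannose for nitrogen plates, is meant for *Photorhabdus*, which IF-0a reportedly inhibits and whose tested strains cannot use inorganic nitrogen. Your isolate is *P. putida*, which readily assimilates ammonium, and its origin gives no reason to change fluids. Use the normal inoculum and the recommended carbon supplement for PM3B. Run triplicates, keep ammonium as a positive control, and score wells whose curves consistently exceed the negative control.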